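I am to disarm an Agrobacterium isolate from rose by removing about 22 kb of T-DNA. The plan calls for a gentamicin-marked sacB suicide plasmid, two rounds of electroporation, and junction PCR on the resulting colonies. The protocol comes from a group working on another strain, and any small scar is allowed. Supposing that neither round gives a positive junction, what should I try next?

Everything here hangs on a molecule that cannot persist unless it recombines. When that opening step fails, improvements further down have nothing to improve. Success elsewhere is little comfort, since Agrobacterium strains can differ to the point of giving no crossovers at all, and the explanation isn't known.

Negative junctions would put my failure before sucrose ever matters. I could pick hundreds more colonies, or strengthen the counterselection, and end up wrongly reporting that this isolate cannot be disarmed.

A donor that replicates should offer recombination many more cells and generations. The evidence is slim, but it addresses the right step. I'll take a pVS1 backbone without T-DNA borders, carrying sacB, its own resistance gene and eforRed. My 1 kb arms will lie beyond the outermost borders, enclosing spectinomycin resistance and sfGFP between directly repeated FRT sites. I need both colours because a free plasmid will also make cells resistant.

After checking the parent's sensitivity, I'll select on 100 µg/mL spectinomycin for three days at 28°C. Eight colonies will each get a night in antibiotic-free broth, since going straight to sucrose can give poor plasmid loss. Then I'll plate on M9 with spectinomycin and 10% sucrose, restreak green colonies with no red, confirm by PCR outside both arms, and excise the cassette with Flp.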